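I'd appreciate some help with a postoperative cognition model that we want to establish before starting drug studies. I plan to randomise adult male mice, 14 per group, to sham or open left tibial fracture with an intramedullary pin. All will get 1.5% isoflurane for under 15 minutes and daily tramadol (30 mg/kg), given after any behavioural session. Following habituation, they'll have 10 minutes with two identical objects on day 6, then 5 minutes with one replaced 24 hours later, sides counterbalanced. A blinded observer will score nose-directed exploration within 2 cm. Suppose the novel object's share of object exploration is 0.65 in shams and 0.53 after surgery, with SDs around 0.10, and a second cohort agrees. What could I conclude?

My first thought is whether a sore leg could lower the score without affecting memory. The measure is a share of exploration, so a mouse that investigates both objects less keeps the same preference. By days 6 and 7, mice with pinned tibias generally move well enough to reach both, and counterbalancing handles side preference. To pull 0.65 down to 0.53, the injury would have to cut exploration enough that they barely learned the objects. That seems unlikely with ten minutes of familiarisation, and the exploration totals from the same sessions would show it. Sparse exploration at testing would mainly add noise, whereas the SDs here are similar.

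I also wonder about tramadol and isoflurane, but both groups receive them, and dosing after behaviour leaves about a day for a short-acting drug to clear. Tramadol after training could affect consolidation, yet the shams get that dose too and still discriminate.

The difference of 0.12 is about 1.2 standard deviations, with a rough 95% interval of 0.04 to 0.20. Shams are clearly above chance, while 0.53 is not distinguishable from it.

With a second cohort agreeing, I would conclude that fracture surgery reproducibly impairs 24-hour object recognition at one week in adult male mice under this regimen, and that the model is suitable for starting drug studies. I would report total exploration alongside preference. The result doesn't identify whether learning or retention is affected, or which part of the surgical insult, such as inflammation or pain, drives it.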